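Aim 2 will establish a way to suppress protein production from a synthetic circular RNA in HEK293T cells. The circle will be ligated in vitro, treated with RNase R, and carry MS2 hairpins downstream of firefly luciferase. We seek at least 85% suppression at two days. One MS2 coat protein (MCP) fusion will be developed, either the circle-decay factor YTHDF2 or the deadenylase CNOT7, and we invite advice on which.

Reviewer's comment: On paper, one candidate has a job description that fits the target and the other does not. I would give that little weight. Artificial tethering supplies the targeting, and the protein may then repress by a route unrelated to its catalysis, probably through other factors that it binds.

Here the good fit is YTHDF2, and the apparent misfit is an enzyme that trims a tail this RNA lacks. Following those descriptions would probably leave the aim well short of 85%, and make the limitation look like a property of circles.

The applicants should develop CNOT7. When tethered, it can lower output from a synthetic circle by over 90%, as can DCP1A. YTHDF2 achieves about 40% on circles backspliced in cells, a different format, so the gap is approximate. Tail trimming is evidently dispensable, because the inactive D40A mutant also represses.

As the support comes from a single luciferase system, the first milestone should be to confirm it. Combine capped, tailed MCP-CNOT7 mRNA, target and a hairpin-free Renilla circle at 6:1:1, totalling 100 ng per well of a 96-well plate. Compare firefly/Renilla at 48 hours with Flag-MCP, and verify that repression disappears when the target has no hairpins.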